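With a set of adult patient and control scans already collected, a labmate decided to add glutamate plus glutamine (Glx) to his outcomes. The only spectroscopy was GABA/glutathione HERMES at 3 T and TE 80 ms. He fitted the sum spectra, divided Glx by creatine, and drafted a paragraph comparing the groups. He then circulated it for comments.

Avoiding subtraction does not make the sum safer. The GABA difference spectrum uses the same transients, and its Glx usually has a lower coefficient of variation across adults. Sum Glx can also shift with linewidth. He should lead with the difference estimate, report the sum as a sensitivity analysis, and adjust both for linewidth. Both remain exploratory, because neither reliably ranks individuals like short-TE PRESS, however it is scaled. Not every lab finds this pattern, so he should compare SD/mean and linewidth correlations in his own data.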